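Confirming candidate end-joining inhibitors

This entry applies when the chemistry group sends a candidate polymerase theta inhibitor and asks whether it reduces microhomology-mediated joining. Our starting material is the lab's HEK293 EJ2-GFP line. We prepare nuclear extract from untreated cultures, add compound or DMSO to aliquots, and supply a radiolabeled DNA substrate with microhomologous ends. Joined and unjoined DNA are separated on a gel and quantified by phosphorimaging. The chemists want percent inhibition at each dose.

1. Identify what generates the signal. When living reporter cells receive a drug, it can sometimes raise GFP without I-SceI and disguise inhibition. Those experiments need no-nuclease controls, followed by pre-cut plasmid assays if background rises. Here the compound meets only extract, and the signal comes from radiolabeled DNA. The line's GFP cassette contributes nothing, so proceed with the standard comparison against DMSO.

2. Use one extract batch and the same DMSO concentration throughout, because both can affect joining activity.

3. Stop all reactions at the same time, while product is still accumulating steadily. A plateau would compress differences between doses.

4. Calculate the joined fraction in each lane as joined/(joined + unjoined). This corrects for unequal loading.

5. Calculate percent inhibition as 100 × [1 − fraction(compound)/fraction(DMSO)]. The DMSO lane represents uninhibited activity under the same conditions.

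6. Repeat with independent extracts to estimate variability, then send the chemists the dose-response curve. Describe it as inhibition in extract, since this assay does not test entry into cells or repair within chromosomes.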